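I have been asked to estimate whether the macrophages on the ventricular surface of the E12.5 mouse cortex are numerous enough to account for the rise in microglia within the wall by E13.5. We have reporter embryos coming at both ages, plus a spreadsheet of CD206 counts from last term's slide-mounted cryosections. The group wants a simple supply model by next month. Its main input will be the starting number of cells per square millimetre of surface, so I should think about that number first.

Nothing surrounds those cells. In cryosections they detach and collect on the glass, so the spreadsheet would understate my supply. I need new counts. I'll embed brains in agarose with ventricles unopened, cut 500 µm vibratome slices and, crucially, cover each slice with fresh agarose before immunostaining, handling it minimally until then. That should keep density and position close to those in life. Then I'll count attached cells in confocal stacks, away from cut faces. Validation is limited, so I'll image the reporter before and after staining before modelling anything.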